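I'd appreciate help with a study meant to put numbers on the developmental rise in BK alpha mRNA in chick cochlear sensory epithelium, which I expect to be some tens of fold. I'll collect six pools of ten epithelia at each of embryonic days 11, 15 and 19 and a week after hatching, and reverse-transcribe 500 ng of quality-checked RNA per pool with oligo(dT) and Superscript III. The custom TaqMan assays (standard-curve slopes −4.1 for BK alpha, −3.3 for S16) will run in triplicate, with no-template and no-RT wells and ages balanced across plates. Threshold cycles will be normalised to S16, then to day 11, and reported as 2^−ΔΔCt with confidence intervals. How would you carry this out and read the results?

A threshold cycle records how long amplification takes to release a set amount of probe fluorescence, so it depends on both starting template and gain per cycle. That gain is 10^(−1/slope), about 2.01 for S16 but only 1.75 for BK alpha, whereas 2^−ΔΔCt assumes doubling for both.

Normalising to day 11 does not cancel the error, which compounds over every cycle separating the ages. With S16 steady, a true 30-fold rise shifts BK alpha by about 6.1 cycles and would be reported as roughly 67-fold. A true tenfold rise would read as 17-fold, and 50-fold as about 125-fold. Triplicates and confidence intervals would not reveal this. With no rise at all, the ratio would remain near one, so the direction is trustworthy, but the magnitude is the purpose of the study.

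The reference could also contribute, since a developmental fall in S16 would resemble a rise in BK alpha. It is unlikely to explain tens of fold, and equal 500 ng inputs allow a direct check, because its threshold cycles should stay similar across ages. Genomic DNA is adequately covered by the no-RT wells.

The collection and plate design can stand, but 2^−ΔΔCt would overstate the expected rise roughly twofold and should be replaced. Preferably, redesign the BK alpha assay to reach a slope near −3.3. Otherwise, run cochlear cDNA dilution series covering all sample values on each plate, confirming that −4.1 is linear and reproducible and does not reflect inhibition or dilution error. Then calculate fold change as 1.75^ΔCt(BK alpha) divided by 2.01^ΔCt(S16), where each ΔCt is the day 11 mean minus the sample value. Average the triplicates, analyse the six pools per age on a log scale, and include slope uncertainty in the intervals. Report the results as efficiency-corrected BK alpha mRNA relative to S16 in whole epithelium.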